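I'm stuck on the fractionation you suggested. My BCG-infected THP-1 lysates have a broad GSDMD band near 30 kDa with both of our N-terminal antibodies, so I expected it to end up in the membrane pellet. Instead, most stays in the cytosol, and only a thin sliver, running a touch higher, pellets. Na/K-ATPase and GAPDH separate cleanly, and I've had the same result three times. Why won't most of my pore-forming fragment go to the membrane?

Your fractionation is probably working, and the broad band probably contains two species. Mycobacteria-infected THP-1 cells can give a GSDMD doublet at 30–32 kDa, so the higher sliver is likely the pore-forming fragment, while the bulk is the slightly smaller species. N-terminal antibodies don't tell you where a fragment ends, so their agreement doesn't establish that it is active.

These are the possibilities, likeliest first:

1. The cytosolic species is a differently cleaved or trimmed GSDMD. Run input, cytosol and pellet on a long 12% gel beside lysate from THP-1 cells given 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Load about 20 µg and expose briefly to resolve bands 1–2 kDa apart. Probe with an N-terminal antibody and one specific for the cleaved Asp275 end. Identify the canonical fragment by alignment with the control and quantify that band alone, since measuring both overstates it.
2. It is generated during preparation. THP-1 cells contain proteases that can cut GSDMD once their granules and lysosomes break. Compare your homogenate with cells lysed directly in hot SDS buffer. If the lower band disappears, work faster on ice with fresh inhibitors, including AEBSF and E-64.
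3. It is a cross-reacting protein. BCG has abundant proteins near 30 kDa, and rabbit polyclonals raised with complete Freund's adjuvant can recognize mycobacterial antigens. Run BCG lysate alone and infected GSDMD knockout cells. If either shows the band, switch to a knockout-validated monoclonal.
4. It is genuine fragment whose membrane binding is blocked. Targeting depends on palmitoylation and phosphoinositides, and mycobacterial PtpB can deplete those lipids. I'd pursue this only if the cytosolic band reacts with the Asp275 antibody, and would first confirm that nigericin-generated fragment pellets in your protocol.

The first three can be tested on one gel. Run the fractions in adjacent lanes in matched buffer, and add a lane with cytosol and pellet mixed, because salt and lipid can shift mobility. A doublet there shows that the difference is real. If alignment with the control is ambiguous, mix control and sample in one lane too.

If the lower band proves to be GSDMD made in intact cells, measure it separately and call it unassigned, since its cleavage site, protease and activity are unknown. To identify it, immunoprecipitate it and map its ends by mass spectrometry, using a second protease alongside trypsin.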